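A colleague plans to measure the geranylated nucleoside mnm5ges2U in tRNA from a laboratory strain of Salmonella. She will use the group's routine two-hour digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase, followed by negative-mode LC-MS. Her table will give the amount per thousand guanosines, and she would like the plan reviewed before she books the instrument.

Most people would start by calibrating the free nucleoside and dividing by guanosine. The guanosine calibration is fine, but the numerator may be short. In E. coli tRNA, even extensive digestion with these enzymes leaves a few percent of mnm5ges2U as dinucleotide, and an unknown share emerges as an unidentified +154 Da product. Milder digestions tend to leave more geranylated dinucleotide, although time, enzyme dose or other protocol differences could be responsible. Those findings are a reason to check her Salmonella material.

She should record one digest in full scan and search the whole run for m/z 438.207 (free), 592.2 ± 0.2 (+154) and 744.232 (dinucleotide). A candidate counts if it has the right isotope pattern, gives modified-base fragments and is missing from an enzyme-only blank. Finding little dinucleotide will not settle how much is in the +154 form.

I recommend proceeding with all three ions monitored and no fixed correction. Her table should list lower bounds until she shows that the other two forms are negligible or accounted for.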